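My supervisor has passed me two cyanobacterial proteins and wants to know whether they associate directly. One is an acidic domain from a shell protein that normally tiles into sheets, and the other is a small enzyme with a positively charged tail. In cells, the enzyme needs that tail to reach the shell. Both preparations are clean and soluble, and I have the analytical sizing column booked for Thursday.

Most people would try 50 mM NaCl, but a lone electrostatic contact, deprived of the sheet's avidity, can fall apart at just 10 mM. I will start at 5 mM in 20 mM HEPES, pH 7.2, dialyzing both proteins and equilibrating the column to match. Support for that figure is slim, so I will raise it gradually afterward.

Losing free enzyme on the resin is a fair price. Only co-elution, compared with separate runs, will count. I will also check any complex away from the resin, using native mass spectrometry in 5 mM ammonium acetate.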